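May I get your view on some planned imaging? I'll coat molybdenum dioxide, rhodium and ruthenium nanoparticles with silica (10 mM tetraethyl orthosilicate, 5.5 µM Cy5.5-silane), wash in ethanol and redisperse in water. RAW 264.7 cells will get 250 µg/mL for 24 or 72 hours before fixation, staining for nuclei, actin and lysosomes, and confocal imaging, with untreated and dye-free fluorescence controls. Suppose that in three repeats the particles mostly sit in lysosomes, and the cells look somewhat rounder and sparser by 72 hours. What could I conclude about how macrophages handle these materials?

If these images misled me despite clean controls, I would first suspect that the label had changed the cells, since a fluorescence control mainly checks background. But the recipe supplies only about one dye molecule per 1,800 silicon atoms. Even with complete incorporation, 250 µg/mL of particles carries roughly 2 µM dye, or several times that if the dose refers to metal. It is covalently anchored, largely buried and washed, and imaging follows fixation, which excludes phototoxicity during acquisition. To drive the changes, much of it would have to escape and outweigh a hundredfold or greater mass of inorganic material. I find that unlikely, and the morphology of cells given dye-free particles offers a direct check.

I would also ask whether the fluorescence still marks intact particles. Silica can slowly dissolve, and molybdenum dioxide can oxidise to soluble molybdate. However, silica dissolves more slowly at lysosomal acidity, and macrophages readily deliver such particles to lysosomes. Released dye would have to dominate the signal already at 24 hours to falsify that location, which seems unlikely, although the images cannot prove that the cores remain intact.

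I would conclude that RAW 264.7 cells take up all three silica-coated materials and hold them mainly in lysosomes. Rounder, sparser cells relative to time-matched untreated cultures suggest modest stress or slowed growth after prolonged exposure to this high dose, attributable to the coated particles rather than the dye. Viability measurements would distinguish death from reduced proliferation or detachment, and silica-only particles would separate shell effects from core effects.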